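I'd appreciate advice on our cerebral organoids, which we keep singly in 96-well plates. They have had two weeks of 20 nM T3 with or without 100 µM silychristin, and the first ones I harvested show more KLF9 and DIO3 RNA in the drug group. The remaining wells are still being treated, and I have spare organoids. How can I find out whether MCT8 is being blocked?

Most people would increase the dose until the transcripts fell. That chases the wrong endpoint, because sustained silychristin with T3 can elevate them, just as deiodinase inhibition does. Ask whether your organoids consume less T3.

At the next feed, replace the medium completely and fill some empty wells with the same T3 medium. Collect everything 48 hours later and run a T3 ELISA. For each organoid, depletion is 1 − (its T3 concentration / the organoid-free concentration). Expect T3-only wells to lose most of their hormone and inhibited wells roughly half that amount. Make sure smaller size or extra apoptosis does not explain the difference.

To probe mechanism, repeat with six to ten spares per 4 mL, adding vehicle and T3 plus 30 µM iopanoic acid groups and pretreating with inhibitors for 24 hours. Measure 3,3′-T2 and 3′-T1 by LC-MS/MS. Reduced depletion with a stable T2 / (T2 + T1) supports transport blockade, whereas iopanoic acid should make T2 predominate. Independent confirmation is lacking, so check that contrast in your own line.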